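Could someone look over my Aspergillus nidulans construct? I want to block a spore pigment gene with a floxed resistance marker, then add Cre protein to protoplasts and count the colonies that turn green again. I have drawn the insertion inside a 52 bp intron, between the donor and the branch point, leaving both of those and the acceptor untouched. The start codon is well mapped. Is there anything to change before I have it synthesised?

People usually trust splicing to remove the leftover loxP, but in such a short intron that scar can substantially reduce gene function despite intact splice signals. Your excisants could colour late and faintly, so you would undercount them.

Move the insertion to about 7 bp before the start codon, delete nothing, and make sure the scar creates no new start codon. The cassette can still block pigment there, while the scar can be almost harmless. Experience is limited and varies among labs, so compare PCR-verified excisants with wild type over several days before counting.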